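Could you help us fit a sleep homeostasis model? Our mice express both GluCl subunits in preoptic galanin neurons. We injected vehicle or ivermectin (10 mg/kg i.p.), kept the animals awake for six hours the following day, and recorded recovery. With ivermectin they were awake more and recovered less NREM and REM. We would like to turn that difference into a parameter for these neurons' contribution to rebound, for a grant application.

Please hold off on fitting, because the parameter would absorb ivermectin's own action. At your dose, the drug can promote waking and suppress both sleep states in animals lacking a functional channel. Your data cannot yet assign any share of rebound to galanin cells, and the application should say so. Here is my plan.

1. Build the missing group. Operate on littermates exactly as before, but deliver only β, so that they express no working channel.

2. Choose a dose in those animals. Follow a full baseline day of EEG/EMG with at least two days after each dose. Try 5 mg/kg first, as it can be effective while sparing control sleep. Expect little margin, since 2.5 mg/kg may not affect sleep even with the complete channel. Discard any dose that moves wake, NREM or REM, and make sure the confidence limits exclude shifts big enough to matter to your model. These figures have slender support and need checking for your strain, vehicle and cells.

3. Demonstrate silencing at that dose on day two, with electrophysiology or c-Fos plus galanin labeling.

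4. Measure undisturbed sleep in both groups, giving vehicle first and ivermectin second at one circadian time. Record four days and keep each day's light and dark phases distinct.

5. Run both groups through deprivation under both treatments, timed to when silencing is confirmed. This is essential for your question, because a dose that leaves normal sleep intact could still alter recovery.

6. Calculate each mouse's rebound under ivermectin minus its rebound under vehicle. The neuronal contribution is the two-subunit mean minus the β-only mean, tested by the group × treatment interaction.

Fit your parameter to that final contrast and carry its uncertainty through the model. Controls deprived after 10 mg/kg could reveal whether your present effect exceeds the drug's, but a borrowed correction cannot.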